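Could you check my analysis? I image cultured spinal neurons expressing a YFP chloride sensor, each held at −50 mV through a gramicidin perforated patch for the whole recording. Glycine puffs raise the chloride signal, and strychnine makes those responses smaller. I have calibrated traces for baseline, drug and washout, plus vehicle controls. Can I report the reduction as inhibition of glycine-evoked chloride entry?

Yes. A chloride channel blocker can mislead when voltage is free to move, because it may depolarize the neuron and drive chloride in through routes that remain open. Your cells are held at −50 mV throughout, so that explanation does not apply.

Go ahead with the usual analysis. Measure each calibrated peak from the baseline just before the puff, and calculate percent inhibition for each cell as 100 × (1 − response in strychnine / control response). Compare this with vehicle to allow for rundown, and report the recovery after washout.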